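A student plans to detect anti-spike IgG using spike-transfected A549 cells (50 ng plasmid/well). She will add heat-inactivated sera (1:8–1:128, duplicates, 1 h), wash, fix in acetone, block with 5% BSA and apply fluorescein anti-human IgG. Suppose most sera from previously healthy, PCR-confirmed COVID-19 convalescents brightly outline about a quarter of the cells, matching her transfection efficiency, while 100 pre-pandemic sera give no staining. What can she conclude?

The main thing to consider is whether the convalescent sera differ from the older sera in ways besides spike antibody. Infection can induce autoreactive antibodies, and at 1:8 these could bind A549 surfaces. Pre-pandemic sera would not control for that. However, antibodies against ordinary A549 antigens should stain most of the monolayer. Here, about three quarters of the cells remain dark despite sharing the same serum, washes and fixation. Those cells provide a strong internal control, and the bright fraction matches the transfection efficiency.

A subtler possibility is that transfection or spike expression exposes a host antigen, or damages cells so that they take up IgG. Nonspecific uptake should also occur with pre-pandemic sera and would tend to fill cells instead of outlining them. An induced host antigen would have to be abundant, confined to that quarter and recognized by most convalescents but none of 100 controls. That is much less plausible than recognition of the viral protein these people recently encountered. An irrelevant-protein transfection or co-staining with a spike monoclonal would provide additional confirmation.

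She can reasonably conclude that most of these convalescents have IgG recognizing cell-surface spike, and that her assay distinguishes them from pre-pandemic donors. Adding serum before fixation supports the surface interpretation. Zero positives among 100 puts specificity at roughly 97% or better with 95% confidence in that population. The staining does not establish neutralization or protection, and a negative convalescent may simply have antibody below her detection limit.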